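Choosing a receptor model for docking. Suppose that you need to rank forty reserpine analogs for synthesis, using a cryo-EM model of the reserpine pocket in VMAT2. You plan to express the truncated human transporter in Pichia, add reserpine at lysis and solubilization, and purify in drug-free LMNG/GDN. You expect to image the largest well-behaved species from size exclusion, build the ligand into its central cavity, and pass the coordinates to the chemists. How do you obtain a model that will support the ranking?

The protein's last exposure to reserpine comes before the first column. On that schedule, the large species is VMAT2 joined to Pichia cytochrome c oxidase, and its site is vacant and faces the lumen. Reserpine-bound VMAT2 opens toward the cytoplasm. Building the drug into the vacant map would therefore have you docking all forty analogs against the wrong conformation. The remedy is a second dose, which binds without a proton gradient.

1. Retain 0.1 mM reserpine at lysis and 0.4 mM during DDM solubilization. These additions produce the oxidase complex, which reconstructs to roughly 3 Å, whereas the transporter alone gives a low-resolution map.

2. Purify in LMNG/GDN at pH 8.0, keeping the peaks apart. Look for yellow color and multiple gel bands in the heavy one, and confirm its composition by mass spectrometry against the host proteome. Do not record the shift as ligand binding or oligomer formation.

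3. Set aside a portion of each peak, then incubate the rest with 100 µM reserpine for 2 hours on ice. This is the step that supplies the conformation the chemists need. Enough drug survives one further drug-free size-exclusion run to give a bound map.

4. Establish occupancy in your own batch, because experience varies from one laboratory to another. For every peak, with and without the second dose, remove free drug and quantify reserpine by LC-MS. Occupancy is the moles of drug, minus the micelle background from a matched nonbinding mutant, divided by the moles of VMAT2. Include the lighter peak, whose state cannot be inferred from the heavy one.

5. Reconstruct the redosed complex. Its oxidase partnership is probably nonphysiological, but the reserpine-bound structure agrees with independent ones.

Release the coordinates for docking when the map shows a cytoplasm-open transporter with clear reserpine density.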